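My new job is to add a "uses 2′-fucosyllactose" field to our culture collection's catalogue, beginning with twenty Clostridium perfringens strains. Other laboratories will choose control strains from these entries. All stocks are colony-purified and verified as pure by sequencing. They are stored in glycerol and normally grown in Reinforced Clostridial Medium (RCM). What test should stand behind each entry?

Mixed stocks are the classic hazard in a collection, but these have verified purity. I'm more uneasy about reducing a conditional behaviour to yes or no. A trait that fails to appear under one recipe gets written down as absent, and the label then travels without the recipe. If I defaulted to RCM, someone might order a "negative control" that ferments the sugar in their own broth.

That is a real prospect, since C. perfringens can grow no better with 2′-fucosyllactose than without it in glucose-free RCM, yet consume it in yeast-Casitone medium. The effect is unexplained, and good growth on glucose doesn't exclude it.

I'll test every strain in both media with 1% substrate for 48 hours, including no-sugar, glucose and uninoculated controls and a known user. Thin-layer chromatography will show what sugar remains. For negatives carrying a GH95 fucosidase, I'll look up both secretion signal and fucosyllactose transporter, and try another medium if either is present.

Each entry will name its media. Substrate loss with extra growth or fermentation earns "user", and a growth-only negative from one medium stays "undetermined". I'll enter "use not detected" only when the sugar survives across media while the known user consumes it.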